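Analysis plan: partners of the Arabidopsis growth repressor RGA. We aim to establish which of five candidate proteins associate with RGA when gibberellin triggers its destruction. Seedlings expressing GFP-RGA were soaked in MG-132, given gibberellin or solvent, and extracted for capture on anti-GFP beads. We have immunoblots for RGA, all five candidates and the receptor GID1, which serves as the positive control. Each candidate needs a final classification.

Absent candidates will be classified as "undetected in proteasome-inhibited seedlings." MG-132 can weaken one interaction while improving recovery of the bait and another partner, so GID1 cannot validate negatives. Evidence for this is slight and comes from human cells, so we will check directly.

An inhibitor-free time course, blotted for RGA and partners, will identify an early harvest with recoverable bait. We will then retest every negative with solvent and gibberellin, each with and without MG-132, using more seedlings if needed. Classification will rest on background-subtracted candidate signal divided by precipitated RGA.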